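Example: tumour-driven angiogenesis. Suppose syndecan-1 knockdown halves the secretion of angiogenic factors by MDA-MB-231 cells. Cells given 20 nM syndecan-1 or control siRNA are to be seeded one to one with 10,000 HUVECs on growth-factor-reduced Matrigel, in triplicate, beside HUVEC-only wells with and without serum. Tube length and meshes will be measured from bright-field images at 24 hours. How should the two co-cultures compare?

We start with equal numbers of tumour cells in both arms, one population releasing half as much angiogenic stimulus. Let's see what else in the well could change the comparison. The siRNA and transfection reagent can stress cells, but both arms receive them, and washing before seeding leaves little to reach the HUVECs. Trypsin clips surface syndecan-1, but control cells replace it within hours while silenced cells largely cannot. Neither step should erase the difference.

Next we have the matrix and medium. Growth-factor-reduced Matrigel still supports some network formation, and serum adds more. To hide a halving of secretion, that background would have to bring the HUVECs close to their maximum. With little or no serum in the co-cultures, this is unlikely at 24 hours, when poorly supported networks are beginning to break up. Our HUVEC-only wells with and without serum show the available range.

Matrigel also acts on the tumour cells. MDA-MB-231 can elongate and form cords on it, and bright-field imaging cannot tell us which cells make up a cord. With 10,000 of them present, some contribution is plausible, although extensive tumour-only networks are favoured by denser seeding and HUVECs organise much more readily. To cancel the expected difference, knockdown would have to add about as much tumour cord as it removes endothelial tube. We have no particular reason to expect that, so this bears mainly on the size and attribution of the effect. Tumour-only wells for each siRNA, or dye-labelled HUVECs, would measure that contribution.

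We should therefore expect the knockdown co-culture to have shorter total tube length and fewer closed meshes than the control co-culture, probably falling between that control and the serum-free HUVEC-only wells. The drop need not be 50%, because the response is nonlinear and some network forms regardless. Mesh number will probably show it most clearly.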